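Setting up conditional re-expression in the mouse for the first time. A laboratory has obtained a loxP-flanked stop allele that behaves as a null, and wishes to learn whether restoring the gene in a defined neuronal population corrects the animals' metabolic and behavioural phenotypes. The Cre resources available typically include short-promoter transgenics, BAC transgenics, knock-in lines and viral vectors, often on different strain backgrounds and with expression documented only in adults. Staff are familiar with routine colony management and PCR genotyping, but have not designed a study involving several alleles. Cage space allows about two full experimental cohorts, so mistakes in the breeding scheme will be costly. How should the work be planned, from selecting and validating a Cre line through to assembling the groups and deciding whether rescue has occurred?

Choose a knock-in Cre where possible, on your allele's background, and validate it before breeding cohorts.

- Cross to Ai14 to reveal developmental and peripheral recombination, then confirm restored expression from your own allele.
- Breed stop/+;Cre/+ to stop/+. Wild type, Cre alone, null and rescue each comprise one eighth of pups, so 12 per group per sex needs about 200.
- Genotype for the recombined allele to catch germline deletion.
- Test littermates blind, with behaviour before stressful metabolic procedures, and reserve cohort two for replication.

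Predefine primary outcomes. Rescue means improvement over nulls, supported by a genotype by Cre interaction, with confidence intervals showing how closely animals approach Cre controls. This establishes sufficiency only. If Cre expression is too broad, or you want adult restoration, use AAV-Cre against a control virus.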